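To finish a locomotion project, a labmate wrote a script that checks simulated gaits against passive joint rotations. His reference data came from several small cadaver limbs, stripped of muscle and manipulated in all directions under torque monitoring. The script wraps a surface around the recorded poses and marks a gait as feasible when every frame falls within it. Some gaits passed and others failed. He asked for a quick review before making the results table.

Score the gaits against poses recorded from living animals over full strides, ideally by biplanar X-ray video, and remove the automatic failure rule. As written, the script could fail the animal's own walk. In salamanders, hip extension during life can run about 20° beyond a ligament-only range. Evidence is limited, so living recordings are also how to learn the discrepancy for this species.

Small samples alone make the surface unreliable. With n unbiased specimens, another individual has a 1/(n + 1) chance of exceeding their maximum in a given direction. Cautious manipulation can shrink the surface further. Passing proves little either, since walking may occupy a narrow, off-centre part of the available space.

The table should show how far each gait strays. For every frame's rotation matrix A, calculate arccos((trace(AᵀB) − 1)/2) to the closest cadaver matrix B. Print the largest excess beside the variation in specimen endpoints, and label comparable values "not excluded". Repeat the simulations with widened limits and show both versions. Gaits involving bone penetration, dislocation or wildly implausible angles can still fail.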